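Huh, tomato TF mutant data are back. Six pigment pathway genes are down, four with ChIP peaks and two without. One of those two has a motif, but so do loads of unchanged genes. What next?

My best bet is that the four with peaks are direct targets and the one with neither peak nor motif is down indirectly. The motif is weak evidence if loads of unchanged genes have it too, but ChIP can miss occupied sites, so I'd keep that gene as a candidate, especially if the motif is near the transcription start site.

First I'd reopen the tracks for those two, plus any other good ChIP dataset for this TF, looking for subthreshold signal, a peak 10 to 20 kb away assigned to a neighbour, or repeats lost in mapping. Then I'd run ChIP-qPCR at the ripening stage when they normally switch on, covering the motif and any open chromatin near either gene, with a bound target and a negative region as controls. Mutant or untagged tissue gives me the background. Clear enrichment would mean the sequencing missed a site. A negative wouldn't exclude binding, since both assays depend on crosslinking and antibody access.

If they're indirect, the likeliest explanations are an intermediate TF, delayed ripening or feedback from altered pigment levels. I can check the existing data today for TFs that are both bound and changed, and for shifts in RIN, NOR, ACS2 and E8. If ripening markers are broadly down, I need to compare fruit matched both by days after anthesis and by days after breaker, with at least three biological replicates. Tagging flowers now will save weeks.

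For the four bound genes, I'd run dual-luciferase assays in Nicotiana benthamiana, using roughly 2 kb of promoter or the peak region, with and without the TF, reading out two to three days after infiltration. Activation that disappears when I mutate the site under the peak would support direct regulation. The two peakless promoters can go in alongside, with the candidate's motif both intact and mutated, though overexpression can activate promoters the TF never binds in fruit.

If directness becomes central to the paper, I'll make a dexamethasone-inducible GR fusion in the mutant and see which genes respond within a few hours despite cycloheximide. Until then, I have four likely direct targets, one possibly direct with binding unconfirmed, and one likely indirect.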